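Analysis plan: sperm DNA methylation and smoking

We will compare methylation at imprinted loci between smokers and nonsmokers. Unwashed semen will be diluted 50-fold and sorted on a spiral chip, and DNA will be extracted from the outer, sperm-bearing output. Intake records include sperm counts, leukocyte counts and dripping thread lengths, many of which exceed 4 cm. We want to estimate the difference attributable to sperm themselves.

Purity will be established before methylation is compared, because leukocyte DNA could create or conceal a group difference. Sperm yield after one pass will not serve as the quality criterion. In viscous specimens, most leukocyte-sized particles can enter the outer output even after dilution, while sperm behave as usual.

We will schedule four passes at the flow rate established for washed cells, returning the outer output to the inlet and discarding the inner. For threads above 2 cm, the initial one or two passes will be regarded as conditioning, with depletion expected afterward. They appear to clear gel-like material from the inner wall.

Companion aliquots containing fluorescent 10-µm beads will be counted and imaged at every pass. Total carryover will be the product of the separately measured retention fractions. Specimens whose beads fail to return inward will be prewashed or diluted further and rerun.

Because the mechanism is unproven and beads are only surrogates, CD45 staining will determine eligibility for extraction. We will then compare groups and check whether residual leukocyte fraction explains any difference.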